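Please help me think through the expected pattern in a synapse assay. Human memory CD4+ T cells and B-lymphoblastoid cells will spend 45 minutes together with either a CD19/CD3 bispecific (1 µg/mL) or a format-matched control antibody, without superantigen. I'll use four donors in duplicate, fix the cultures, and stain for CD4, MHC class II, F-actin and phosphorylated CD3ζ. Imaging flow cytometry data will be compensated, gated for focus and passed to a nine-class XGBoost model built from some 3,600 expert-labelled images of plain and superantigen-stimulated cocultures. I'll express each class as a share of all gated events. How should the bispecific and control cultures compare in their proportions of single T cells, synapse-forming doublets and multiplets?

Following a T cell through your assay, it first has to meet a B cell and stay attached. The bispecific bridges CD3 to CD19 without needing superantigen, and 45 minutes is enough for adhesion, actin polarisation and CD3ζ phosphorylation. Too much antibody could saturate each cell separately and hinder bridging, but 1 µg/mL is roughly 5 to 20 nM depending on format, normally an effective concentration. Control cultures will have some contacts from ordinary adhesion and alloreactivity, but few will signal.

Next, the conjugate must survive fixation, staining and flow, and pass the focus gate. Some weak pairs will separate and some large clusters will be excluded. Those losses will trim the conjugate counts, but would have to fall overwhelmingly on the bispecific sample to erase the difference, and its bridged pairs should be the sturdier ones. Killing by CD4 cells should be negligible this early.

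Finally, the image is assigned a class by a model that has never seen antibody-induced synapses. Could they look different enough to be mislabelled? Your stains recognise CD4, MHC class II, actin and an intracellular phosphoepitope, so the bispecific should not mask them. MHC class II may be less concentrated at the contact than with superantigen, which could shift some borderline doublets between contact classes. However, one, two and several cells remain easy to distinguish, and actin and phosphorylated CD3ζ should still mark active contacts. Inspecting a sample of images from each arm would show the size of any such error, which is unlikely to change the direction.

You should therefore see a smaller share of single T cells with the bispecific, and larger shares of synapse-forming doublets, especially signalling ones, and multiplets. The control should be dominated by single cells with few signalling synapses. The size of the shift will vary by donor, and since each conjugate counts as one event, the percentages describe events and will understate the fraction of cells engaged.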